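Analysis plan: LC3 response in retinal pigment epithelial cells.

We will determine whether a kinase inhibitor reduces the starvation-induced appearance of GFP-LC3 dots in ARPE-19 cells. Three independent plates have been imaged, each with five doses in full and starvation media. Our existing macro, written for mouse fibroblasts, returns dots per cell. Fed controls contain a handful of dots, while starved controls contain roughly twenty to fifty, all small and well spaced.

The primary endpoint will remain dots per cell. Total area and dot-to-cytoplasm intensity would take its place if LC3 pooled into one or two large bodies, since those can lose protein without falling in number. These cells respond by adding many resolvable dots, leaving ample room for partial inhibition to register.

We will run the existing macro, average counts by well with zeros included, and compare each dose with vehicle in the same medium, treating plate as a block. Cell numbers will accompany the estimates as a check on toxicity.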